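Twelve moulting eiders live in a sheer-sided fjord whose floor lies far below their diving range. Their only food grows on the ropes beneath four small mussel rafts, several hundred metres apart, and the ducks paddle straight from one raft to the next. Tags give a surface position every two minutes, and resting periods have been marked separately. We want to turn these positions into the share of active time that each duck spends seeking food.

Begin with what generates a step. A duck at a raft dives and resurfaces nearby, giving short displacements in any direction. A duck changing rafts gives long, aligned displacements. Each activity persists, so let the current activity depend on the previous one through a transition matrix. This is a hidden Markov model.

In state k, a step of length l and turn θ has density

f_k(l, θ) = gamma(l; mean_k, sd_k) × wrapped Cauchy(θ; 0, ρ_k).

How many such densities are needed? If ducks also searched loosely around patches, intermediate steps would arise, and two states would split them. Search would be undercounted by roughly b × q, where b is a duck's share of time in broad search and q is the fraction of that labelled transit. Because both vary among individuals, we would need to compare a model with a second search state.

Here food ends at the raft's edge and crossings are direct, so b is effectively zero. Two densities suffice. Maximise the pooled likelihood from about 25 starts, decode the tracks, and calculate each duck's putative foraging share as search intervals divided by active intervals.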